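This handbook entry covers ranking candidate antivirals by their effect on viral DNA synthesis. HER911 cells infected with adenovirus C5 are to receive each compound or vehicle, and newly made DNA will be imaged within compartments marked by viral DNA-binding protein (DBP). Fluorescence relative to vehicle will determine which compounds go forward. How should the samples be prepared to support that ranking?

1. Pulse with 50 µM 5-vinyl-2′-deoxyuridine (VdU) at 16–20 hours after infection. Ethynyl-deoxycytidine (EdC), although effective in A549, misses replicating viral DNA in HER911 and HEK293, so even vehicle samples would look inhibited.
2. Fix, permeabilize, and immunostain DBP to define the regions for measurement.
3. Apply fresh 50 µM acridine orange–6-methyl-tetrazine (AO-6MT) in PBS for 4 hours at 37°C. This intercalator is needed because XFD488-6MT and 5-TAMRA-6MT fail here.
4. Subtract the signal of VdU-free controls to remove background, then rank the compounds.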